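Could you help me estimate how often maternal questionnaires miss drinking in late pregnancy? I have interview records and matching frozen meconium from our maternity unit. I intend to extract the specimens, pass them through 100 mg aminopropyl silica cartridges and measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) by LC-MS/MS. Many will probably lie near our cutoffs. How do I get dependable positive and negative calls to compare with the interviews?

Most analysts would start with methanolic ammonia, but it also elutes meconium interferences that could flip borderline calls. Fix the cleanup before classifying anyone.

After loading, rinsing with methanol and drying, collect EtS with 5:95 ammonium hydroxide (25% stock)/acetonitrile. In acetonitrile, EtG and the interferences stay behind. Next, wash away interferences with 1% formic acid in methanol, rinse with methanol and dry. Collect EtG with 3% formic acid in methanol. Use 1 mL throughout, keep this order and evaporate the fractions separately. Check spiked meconium near your cutoffs, then cross-tabulate against the interviews.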